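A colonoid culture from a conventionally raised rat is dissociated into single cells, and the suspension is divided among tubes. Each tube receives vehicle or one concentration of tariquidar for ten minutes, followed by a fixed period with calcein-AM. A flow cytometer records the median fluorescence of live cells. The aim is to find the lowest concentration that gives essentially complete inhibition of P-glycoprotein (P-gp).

Start with the three fates of a dye molecule entering a cell. It is cleaved to fluorescent calcein with rate constant h, expelled with rate constant p, or diffuses out with rate constant d. In this simple model, the signal F is proportional to h/(h + p + d).

Trouble arises when h varies between samples. Colonization, for example, can raise carboxylesterases enough to brighten cells even as P-gp rises. Intact apical-in colonoids additionally hold exported dye in their cavity, so comparing them across microbial states leaves even the sign of an efflux difference unknown.

Here, the tubes are briefly treated portions of one cell suspension. They share h and d, and there is no cavity. Only p changes, so F rises as pumping falls, and the standard reading holds.

Subtract the fluorescence of unstained cells and divide each value by the vehicle value. This gives (h + p₀ + d)/(h + p + d), where p₀ is uninhibited pumping. As p approaches zero, the ratio levels off at 1 + p₀/(h + d). Plot it against concentration and choose the lowest concentration that reproducibly reaches the plateau.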